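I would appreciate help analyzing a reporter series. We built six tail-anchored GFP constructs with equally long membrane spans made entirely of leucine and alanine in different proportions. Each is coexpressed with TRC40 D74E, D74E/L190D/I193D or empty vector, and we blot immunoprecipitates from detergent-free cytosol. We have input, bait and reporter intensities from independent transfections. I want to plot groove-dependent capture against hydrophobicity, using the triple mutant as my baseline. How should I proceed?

Your bands arise because D74E loads hydrophobic anchors into its groove and releases them poorly. The two aspartates interrupt that hydrophobic surface, so ordinary anchors bind much less well.

That baseline becomes unreliable for anchors with a central histidine, such as those of certain golgins. They can remain bound, possibly because the new negative patch accommodates them, and then a lysine version of the mutant is needed to interpret the result. Your spans contain only leucine and alanine, which offer no charged or polar side chain to that patch. Go ahead with your planned control.

1. Subtract the empty-vector signal from each reporter band.

2. Divide by recovered bait, and by reporter input to allow for differences in availability.

3. Subtract the triple-mutant value from the D74E value within each transfection experiment.

4. Plot the difference, with its spread across replicates, against the mean Kyte–Doolittle hydropathy of the span.

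Expect capture to be favored around or above the Sec61β value of 2.05, though this is no sharp cutoff. Read the difference as groove-dependent binding.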